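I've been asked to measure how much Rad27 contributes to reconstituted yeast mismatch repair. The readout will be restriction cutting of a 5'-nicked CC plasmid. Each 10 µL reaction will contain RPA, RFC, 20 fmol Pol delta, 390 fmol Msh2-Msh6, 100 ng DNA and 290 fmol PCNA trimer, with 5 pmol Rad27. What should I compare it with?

Two of these proteins bind the same partner, whose amount is fixed. In that arrangement, supplying one tends to leave the other short. I remember that extra detector antibody can fade a rapid test's line, probably by covering the sites that the capture antibody needs.

Here Msh2-Msh6 may similarly keep PCNA from Pol delta, which can restore the site unaided by displacing the nicked strand. If I assumed that this background carried over into every tube, I'd credit Rad27 with too little.

The competition is unproven, but the suppression is known. It depends on Msh2-Msh6's PCNA interaction and doesn't require mispair binding. My ratio is about 1.3, enough to leave almost no product until Rad27 goes in.

So my baseline will be everything except Rad27. Alongside it I'll run the complete mix, the mix without Msh2-Msh6, and the mix without either. That last lane should give a slower, flap-bearing fragment, whereas complete repair gives both normal sizes. I'll record mature product separately from total cut DNA.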